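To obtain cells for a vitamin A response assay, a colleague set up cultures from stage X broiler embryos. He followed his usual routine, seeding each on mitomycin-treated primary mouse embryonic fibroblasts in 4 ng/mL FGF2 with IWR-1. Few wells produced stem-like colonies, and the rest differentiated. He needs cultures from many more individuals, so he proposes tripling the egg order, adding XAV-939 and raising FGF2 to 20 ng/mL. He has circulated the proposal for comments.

The proposal leaves the likeliest cause untouched. Mouse feeders are not interchangeable for chicken blastoderm in this medium. A yield near one embryo in ten is what he should expect on primary fibroblasts, whereas the STO line should bring it to roughly three quarters with one WNT inhibitor and higher with both. XAV-939 is therefore worth adding, but only once the feeder changes. Raising FGF2 would make passaging worse, and extra eggs would mostly be wasted.

He should inactivate STO for two hours in 10 µg/mL mitomycin C, wash and freeze the cells, then plate them on 0.1% gelatin the day before use. Each dispersed area pellucida goes into a separate well with both inhibitors and his original 4 ng/mL FGF2. Daily feeding follows, with transfer to fresh STO after two to three days.

Because this advice has had little testing across breeds and feeder batches, he should first check what fraction of a few spare embryos form colonies. The vitamin assay should use early passages, since these cultures are short-lived.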